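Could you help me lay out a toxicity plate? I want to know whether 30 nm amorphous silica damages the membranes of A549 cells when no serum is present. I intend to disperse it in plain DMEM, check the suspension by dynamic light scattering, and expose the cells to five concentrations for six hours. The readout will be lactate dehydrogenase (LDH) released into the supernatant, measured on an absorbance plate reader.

Your medium suits your question. Silica applied without serum can cover A549 cells in micrometre-sized clumps even when light scattering looks good, and anyone counting particles by STED microscopy would need 10% fetal bovine serum to get separate spots. You are measuring enzyme activity in the supernatant, which does not require telling one particle from another. Serum-free exposure is also the very condition you want to study, so adding serum would answer a different question.

Set up replicate wells for each concentration, together with untreated cells for spontaneous release, detergent-lysed cells for maximum release, and medium blanks. Include cell-free wells with particles, and lysate with and without particles, to check for interference with the assay. After six hours, collect and centrifuge the supernatants, run the LDH reaction, and subtract the blanks. Then calculate:

Percentage release = 100 × (treated − spontaneous) / (maximum − spontaneous).

Plot this against the applied concentration, and describe it as membrane damage under serum-free conditions. Go ahead with plain DMEM in all the wells.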